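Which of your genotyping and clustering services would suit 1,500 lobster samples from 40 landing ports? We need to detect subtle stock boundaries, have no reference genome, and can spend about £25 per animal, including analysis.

I'm an AI assistant and don't sell laboratory services, but I'd ask providers for reduced representation sequencing, such as DArTseq or GBS, which gives thousands of SNPs without a reference genome. Your £37,500 total is tight, so get quotes covering extraction, sequencing, SNP calling and VAT. Diversity Arrays Technology, LGC and university genomics facilities are sensible places to ask.

If typing everything that way costs too much, sequence about 200 to 300 animals spanning the range, then type the rest with a targeted panel of 300 to 500 SNPs, using GT-seq or similar. Test boundaries on animals not used to choose the markers, or you will exaggerate them. For very weak structure, I'd favour thousands of SNPs on 25 animals per port over a small panel on everyone. Check for published panels first, as SNP resources exist for both European and American lobsters.

Reserve about a fifth of the budget for analysis. Ask for pairwise FST, isolation by distance, PCA and separate analyses of neutral and outlier loci, since lobster FST is often below 0.01 and clustering alone may show one stock.

Record fishing grounds, because landing ports can mix catches. Randomise ports across plates, include about 5% replicates, and send one pilot plate before committing, as batch effects can be as large as the signal you want.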